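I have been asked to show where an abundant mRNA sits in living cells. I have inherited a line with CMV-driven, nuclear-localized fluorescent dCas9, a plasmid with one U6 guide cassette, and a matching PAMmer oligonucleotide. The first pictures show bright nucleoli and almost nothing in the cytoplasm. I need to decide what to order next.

Writing "bad spacer" in my report would probably blame the wrong part. Unloaded dCas9 gathers in nucleoli, so my pictures suggest that CMV makes far more protein than one cassette can load. A new spacer would face the same shortage. I will keep this one and build a plasmid with six complete copies of promoter, spacer, scaffold and terminator. If possible, I will also turn dCas9 down with an inducible promoter. Since the shortage is only inferred, I will check that cytoplasmic signal grows from one to three to six copies.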